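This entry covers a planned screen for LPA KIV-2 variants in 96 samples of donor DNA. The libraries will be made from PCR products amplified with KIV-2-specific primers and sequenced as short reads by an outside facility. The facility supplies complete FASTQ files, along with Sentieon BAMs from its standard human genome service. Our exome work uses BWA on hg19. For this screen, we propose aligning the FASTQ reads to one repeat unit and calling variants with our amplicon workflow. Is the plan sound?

The plan is sound. A provider's genome alignment matters when reads are picked out by their mapped position, as they are in exome analysis of KIV-2. Reads placed outside the chosen interval are then lost for good, so exomes from a different pipeline need remapping before extraction. In this screen, the primers select the repeat and the reads go straight to one unit. No genome alignment decides which reads are used.

1. **Start from the complete FASTQ files.** They contain the reads as sequenced. Leave the facility's BAMs aside, since cutting an interval out of them would introduce the selection by position that this design avoids.

2. **Match the files to the sample sheet and run the usual read checks.** Confirm that each sample has adequate read numbers and quality, and handle adapters and primers as the amplicon workflow specifies. Primer-derived bases reflect the primer and cannot report the donor's sequence.

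3. **Align the reads directly to the single KIV-2 unit.** Use the amplicon workflow's reference and settings. This is appropriate because the PCR is specific to the repeat. Exome reads must not be handled this way, as they give many false calls at LPA.

4. **Inspect coverage across the amplified region.** A variant present in only a few repeat copies appears in a small share of reads, so a poorly covered position cannot support a confident negative.

5. **Call variants and record their fractions.** Reads from all the copies are stacked on one unit, so use the workflow's settings for low-fraction variants. Ordinary diploid expectations do not apply.

6. **Record the reference, software versions and options.** Later plates can then be processed in the same way.

Neither a whole-genome remapping nor a comparison of the two genome pipelines would affect these calls. Run all 96 samples as proposed.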